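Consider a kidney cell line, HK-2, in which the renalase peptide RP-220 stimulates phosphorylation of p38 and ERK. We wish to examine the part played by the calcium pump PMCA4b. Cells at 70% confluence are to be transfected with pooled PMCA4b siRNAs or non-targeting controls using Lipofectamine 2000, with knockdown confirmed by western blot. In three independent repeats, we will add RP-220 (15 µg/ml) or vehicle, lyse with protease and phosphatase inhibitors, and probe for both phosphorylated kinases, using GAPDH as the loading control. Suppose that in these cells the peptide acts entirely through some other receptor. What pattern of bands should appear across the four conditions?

My antibodies report phosphorylated p38 and ERK, whichever receptor started the signal. If RP-220 acts entirely elsewhere, removing PMCA4b leaves that route in place, so I need to ask whether the knockdown could hide the response anyway.

Could the cells become generally unable to activate these kinases? Lipofectamine stress is shared with the non-targeting control, so it would not selectively silence the knockdown lanes. Losing a calcium pump could alter resting calcium and basal phosphorylation, but other plasma membrane pumps, notably PMCA1, and SERCA still clear calcium. Abolishing both responses would take severe toxicity or a broad signalling defect, which I consider unlikely in healthy-looking cells. GAPDH would not reveal a loss of the kinases themselves, but I have no particular reason to expect one.

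I therefore expect faint basal phospho-p38 and phospho-ERK bands in both vehicle lanes, and stronger bands in both RP-220 lanes, with a similar rise over vehicle after control or PMCA4b siRNA. Phospho-p38 should run near 38 kDa and phospho-ERK as a doublet at 42 and 44 kDa. PMCA4b should be depleted in both knockdown lanes, and GAPDH should be even across all four.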